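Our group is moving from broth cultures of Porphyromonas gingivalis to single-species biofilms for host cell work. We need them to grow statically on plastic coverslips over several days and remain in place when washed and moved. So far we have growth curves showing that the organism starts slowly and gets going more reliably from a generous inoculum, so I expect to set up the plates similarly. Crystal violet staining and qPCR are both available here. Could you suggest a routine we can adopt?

Begin with a light inoculum, at a final A600 of 0.01. Your growth curves describe multiplication in liquid, which is a poor guide to how much will stick to plastic. Starting this organism at 0.1 to 0.3 can give weaker biofilms or no biofilm at all. A start of 0.01 is enough even though you remove medium every day, so you do not need extra cells to cover those losses.

1. At least 48 hours ahead, put brain heart infusion supplemented with hemin and menadione under anaerobic conditions to reduce.
2. Harvest an anaerobic culture at 48 hours, give it one PBS wash, and take it up in the reduced medium.
3. Read the A600 and calculate stock volume as 0.01 × final volume / stock A600. A stock reading 1.0 therefore needs a hundredfold dilution.
4. Dispense onto treated coverslips and keep them anaerobic and still for 72 hours. Exchange roughly three-quarters of the liquid daily.
5. Wash once with PBS, gently, just before transfer.

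Support for the density effect is limited to one laboratory's experience with the type strain. Its size and cause are unknown, and there is no established cutoff. Before adopting the routine, seed three independent cultures at each of 0.003, 0.01, 0.03, 0.1 and 0.3. Pick the density by the crystal violet left on rinsed coverslips after subtracting an uninoculated one. Use species-specific qPCR as a second measure, but do not treat it as a live count, because it also detects dead cells and extracellular DNA.

When a coverslip comes out bare, look at its well. Turbidity points to an attachment failure, and you should try fewer cells before trying more. A clear well points to a growth failure, so examine culture viability and oxygen exclusion.

Revisit the series for any new strain, medium, surface or duration, and set densities separately for other species or mixed communities.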